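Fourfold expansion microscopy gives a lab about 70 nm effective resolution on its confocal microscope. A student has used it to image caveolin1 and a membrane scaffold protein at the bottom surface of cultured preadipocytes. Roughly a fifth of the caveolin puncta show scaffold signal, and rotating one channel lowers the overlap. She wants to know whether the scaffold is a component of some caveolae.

Start with the geometry, expressing all distances before expansion. A caveola has radius r, about 50 nm, and the instrument blurs labels over a distance d. A protein within roughly r + d of the center, here 120 nm, can therefore overlap the caveola without belonging to it.

Clathrin rims often fall within that reach. It follows that a clathrin protein can mark a fifth of caveolae, just as a true component of a subset can. Rotating a channel breaks up neighbors as well as partners, so overlap drops in both cases. An evenly distributed membrane label cannot distinguish them either.

The explanations diverge where clathrin is absent, so its position must be measured. Label it as a third color in the same gel. For each caveola, record scaffold signal and distance to the nearest clathrin edge. Then divide the number of positive caveolae beyond r + d by all caveolae beyond r + d. Repeat with other cutoffs, since this estimate is unvalidated.

A caveolar assignment requires that fraction to exceed chance and a parallel clathrin-associated reference, dynamin2. Otherwise the question stays open.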